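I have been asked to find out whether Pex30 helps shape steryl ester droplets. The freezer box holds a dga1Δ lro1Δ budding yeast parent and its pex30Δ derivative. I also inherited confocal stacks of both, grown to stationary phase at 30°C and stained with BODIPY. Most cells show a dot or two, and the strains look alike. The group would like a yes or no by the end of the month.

What catches my eye is that genotype paired with 30°C. Without triacylglycerol synthesis, these cells make so few droplets, and such small ones, that even losing seipin looks mild. My stacks could easily be hiding a defect, so I need new cultures at 37°C, where steryl ester content and droplet number rise.

I will inoculate the parent, pex30Δ and a matched sei1Δ control at OD600 0.1 in inositol-free synthetic medium with 2% glucose. Triplicates will shake for 24 hours at 37°C, with a second set at 30°C. After checking viability and arrival at stationary phase, I will stain with 1 µg/mL BODIPY 493/503 and take whole-cell stacks. For each genotype I want about 1,500 diameters and counts from at least 100 cells, empty ones included. I must compare distributions, since tiny and giant droplets can average out.

I will only answer no if the warm parent gains droplets and sei1Δ is plainly abnormal. This benefit is established for seipin complex mutants, so my two temperatures will have to show whether it extends to Pex30.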